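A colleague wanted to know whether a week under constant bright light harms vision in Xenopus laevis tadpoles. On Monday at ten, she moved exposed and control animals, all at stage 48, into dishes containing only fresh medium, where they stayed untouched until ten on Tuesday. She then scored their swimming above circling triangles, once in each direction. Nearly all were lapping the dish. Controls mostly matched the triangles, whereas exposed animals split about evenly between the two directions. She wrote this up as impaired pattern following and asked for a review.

Her reading is sound. The first thing to ask about a low following score is whether the animals swam enough to show a direction. Tadpoles that have recently eaten often stay motionless, and since the observed score equals the fraction scorable multiplied by the fraction of those that follow, a well-fed group can look blind despite normal sight. This happens when meals continue up to the test or suspended food remains in the water.

Her animals, however, spent the 24 hours from Monday to Tuesday in medium with nothing to eat, which is the recommended preparation for this assay. Both groups were treated alike, and both were swimming when scored. With the scorable fraction close to one, the low result reflects which way the exposed animals went, and a roughly even split is what circling without regard to the pattern produces.

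She should go ahead with the ordinary analysis, averaging the two following fractions for each dish and comparing exposed dishes with controls. No change of feeding or repeat session is called for.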